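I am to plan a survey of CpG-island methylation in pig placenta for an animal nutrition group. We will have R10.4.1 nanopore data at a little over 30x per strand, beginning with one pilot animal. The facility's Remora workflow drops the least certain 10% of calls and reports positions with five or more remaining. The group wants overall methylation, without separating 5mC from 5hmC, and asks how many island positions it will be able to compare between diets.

Normally I would reduce mean depth by a tenth and calculate the chance of falling under five calls, but that assumes the filter removes calls evenly. In human and mouse data it doesn't: islands, promoters and GC-rich regions lose disproportionately. I need the pilot to tell me whether pig behaves alike, and by how much.

I'll apply a single cut-off to the whole genome and keep two counts for every position, all calls and retained calls, treating strands as we will in the diet comparison. Then I'll split positions by genomic context and count those that had at least five calls and no longer do. Positions that never had five get their own column. Among those remaining, I'll mark any that shed a greater fraction than the genome as a whole.

The number I give the group, and any power estimate, will come from retained calls in islands. With few positions lost or marked, we'll use the facility workflow and disclose the loss. With many, I'll request computing time for Rockfish, which discards nothing, and repeat the count on our pig data.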